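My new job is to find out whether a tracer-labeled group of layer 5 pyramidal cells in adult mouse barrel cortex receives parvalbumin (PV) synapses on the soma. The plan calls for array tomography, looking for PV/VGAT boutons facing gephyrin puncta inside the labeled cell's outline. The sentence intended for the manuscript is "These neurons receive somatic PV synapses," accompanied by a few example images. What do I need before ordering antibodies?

Gephyrin at the soma gives me a moment's pause. In ultrathin sections of this cortex, insisting on it drops between a fifth and a third of somatic PV synapses, while dendrites lose only a tenth or so. If I were comparing the two compartments, the soma would be shortchanged, and I would need a definition that didn't depend on gephyrin.

But our sentence claims only that the synapses exist. Overlooking some cannot undo the ones I find. A PV/VGAT bouton facing gephyrin in the labeled soma is good evidence however many of its neighbors fail the test. The reason somata fare worse is unresolved, and no answer to that question would change this logic. A demanding rule actually suits me, since I want examples that will convince a skeptical reader.

I'll order the PV, VGAT and gephyrin antibodies as planned. I'll follow each candidate through neighboring sections to confirm that the punctum belongs to the traced cell, and put the clearest examples in the figure.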